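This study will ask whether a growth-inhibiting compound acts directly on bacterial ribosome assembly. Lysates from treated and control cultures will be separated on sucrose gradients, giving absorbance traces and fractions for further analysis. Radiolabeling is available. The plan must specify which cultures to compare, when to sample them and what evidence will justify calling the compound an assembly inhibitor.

**Rationale.** A new peak will count only as a candidate. Vancomycin, which targets the cell wall, produces an unidentified particle near 40S, where 50S precursors also sediment. This is established only for E. coli in LB at 15°C, at twice the minimum inhibitory concentration (MIC), after about one untreated doubling. We will therefore check our own system.

**Cultures.** We will determine MICs and doubling time at the working temperature. Vehicle, a cell-wall inhibitor and a translation inhibitor will accompany the compound, with exposure times and MIC multiples matched.

**Primary comparison.** We will add [14C]-uridine at treatment and record radioactivity and A260 early and at about one doubling. For E. coli at 15°C, one and six hours are suitable. If the cell-wall control shares a peak, its position will not count as evidence of a specific defect at that time. We will first see whether the earlier samples separate the treatments.

**Composition.** Primer extension will give the unprocessed share of rRNA, calculated as unprocessed divided by the sum of unprocessed and mature. Matching vehicle fractions will be the reference, because even normal 30S peaks contain much unprocessed 16S. Proteins will be quantified by mass spectrometry. Unprocessed 23S, associated DeaD and depleted late-binding proteins will support a 50S precursor.

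**Fate.** After labeling, for three hours in the 15°C system, we will remove the drug and add a 1000-fold excess of unlabeled uridine, with a parallel vehicle chase. Productive precursors should give way to 50S and 70S. Persistence will be scored as inconclusive, since dead-end intermediates also persist. It is not established that composition or chase distinguishes vancomycin's particle from a precursor.

**Translation.** We will test bulk translation, cell-free translation and ribosomal protein synthesis. These cannot replace the cell-wall control, since vancomycin also spares cell-free translation.

**Decision.** We will claim specific inhibition only when the time-matched controls, composition, chase and intact translation support it together.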